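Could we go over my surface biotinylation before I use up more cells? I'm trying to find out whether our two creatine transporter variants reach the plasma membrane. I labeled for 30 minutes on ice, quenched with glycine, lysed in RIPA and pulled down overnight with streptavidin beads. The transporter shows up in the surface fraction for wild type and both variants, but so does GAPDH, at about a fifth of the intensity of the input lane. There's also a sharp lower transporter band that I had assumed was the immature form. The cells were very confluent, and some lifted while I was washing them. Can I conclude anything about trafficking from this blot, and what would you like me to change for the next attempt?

You can't conclude much about trafficking yet. GAPDH in the pulldown means intracellular protein got through, so either variant could look surface positive while being retained inside. The lower band, if immature, points the same way.

Most likely the reagent entered damaged cells, given the lifting. Nonspecific binding during the overnight pulldown comes next, followed by incomplete quenching. Also correct for loading: a fifth of the input signal means 20% recovery with equal cell equivalents, but only 1% if the pulldown represents twenty times more lysate.

Here is what I'd change:

1. Plate on poly-D-lysine and label at 70 to 80% confluence. Wash gently with ice-cold PBS containing 0.1 mM calcium and 1 mM magnesium, and discard wells that lift.
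2. Dissolve sulfo-NHS-SS-biotin immediately before use at 0.5 to 1 mg/mL, and label for 20 to 30 minutes on ice.
3. Quench twice for 10 minutes with cold 100 mM glycine, then rinse before lysis.
4. Clear the lysate and bind equal protein amounts for one to two hours at 4°C. Wash four times, including once with 500 mM NaCl.
5. Elute in sample buffer with 50 mM DTT for 30 minutes at 37°C, because boiling can aggregate transporters.
6. Include a no-biotin sample, and probe for Na/K-ATPase and calnexin alongside GAPDH.

The no-biotin lane is your quickest diagnostic. GAPDH there means sticky beads, while GAPDH only after labeling means leaky cells or poor quenching. Pilot this on wild type alone to save cells. Meanwhile, treat leftover lysate with Endo H, since a shift in the lower band would confirm that it is immature.

Once the controls are clean, compare surface to total ratios across three independent experiments. If the cells keep lifting, use confocal staining with membrane and ER markers instead.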